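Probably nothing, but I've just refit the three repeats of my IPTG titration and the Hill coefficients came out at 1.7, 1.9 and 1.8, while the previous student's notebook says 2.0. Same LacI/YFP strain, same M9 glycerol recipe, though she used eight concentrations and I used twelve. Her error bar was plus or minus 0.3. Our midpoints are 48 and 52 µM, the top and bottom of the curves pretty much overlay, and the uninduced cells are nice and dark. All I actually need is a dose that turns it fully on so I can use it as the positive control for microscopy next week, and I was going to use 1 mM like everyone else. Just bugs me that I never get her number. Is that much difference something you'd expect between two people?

Yes, that's well within what you'd expect between two people, and nothing is wrong. Your mean of 1.8 sits comfortably inside her 2.0 ± 0.3, and the midpoints and plateaus agree. Hill coefficients depend heavily on the few points along the steep part of the curve, so using twelve concentrations instead of eight could easily shift the fit by 0.2.

Go ahead with 1 mM. It's about twenty times your midpoint, which puts you at over 99% of full induction with either coefficient.

For the microscopy, keep the same medium and induction time as in your titration. Set the exposure on the induced cells, leaving some room below saturation, then image an uninduced sample with identical settings as your negative control.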